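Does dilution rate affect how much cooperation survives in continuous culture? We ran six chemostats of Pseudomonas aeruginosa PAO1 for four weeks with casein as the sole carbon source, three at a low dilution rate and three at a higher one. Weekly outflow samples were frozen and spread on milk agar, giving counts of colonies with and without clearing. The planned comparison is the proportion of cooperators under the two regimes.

The existing counts cannot settle this comparison. Cells that lose RpoS still clear milk, but depend on neighbors for the aminopeptidase PaAP. They can reach roughly a quarter of a population, enough to create or conceal a treatment effect. We will identify them through their inability to obtain nitrogen from N-acetyl-L-glutamate (NAG).

1. We will pick fresh colonies at random, regardless of clearing, and run wild-type, lasR and rpoS controls alongside them at 37°C.
2. Each will go onto NAG agar (ammonium-free M9, 0.5% sodium pyruvate, 0.5% NAG) for 24 hours, milk agar (quarter-strength LB, 4% skim milk) for 18 hours, and adenosine agar (M9, 0.1% adenosine as sole carbon) for 48 hours. Borderline growth counts as failure.
3. Colonies passing everything are provisional cooperators. Milk-positive, NAG-negative colonies are rpoS-type, whatever their adenosine result. Those passing only NAG are lasR-type, and those failing everything are doubly deficient. These last three classes sum to total cheaters. Colonies failing only adenosine are tallied separately, and other combinations are repeated.
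4. Doubtful colonies and a sample of positives will be grown in liquid NAG for 18 hours from OD600 0.05, since plates can miss partial mutants. Wild type should reach about 1.3, while nulls stay below 0.1.
5. Members of each class, including cooperators, will grow alone on casein for 24 hours, giving m = ln(final CFU/initial CFU)/time.
6. We will sequence their rpoS, lasR and psdR genes. Mutations in psdR improve peptide uptake nonsocially, so competitors must match at that locus.
7. Marked isolates will compete against a cooperator at 1:99 for 24 hours. Poor growth alone plus w = m(isolate)/m(cooperator) above 1 confirms cheating.
8. Corrected proportions will be compared with the vessel as the replicate.

The screen has only narrow support, from serially transferred cultures, so steps 4 to 7 also test whether it holds in chemostats.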